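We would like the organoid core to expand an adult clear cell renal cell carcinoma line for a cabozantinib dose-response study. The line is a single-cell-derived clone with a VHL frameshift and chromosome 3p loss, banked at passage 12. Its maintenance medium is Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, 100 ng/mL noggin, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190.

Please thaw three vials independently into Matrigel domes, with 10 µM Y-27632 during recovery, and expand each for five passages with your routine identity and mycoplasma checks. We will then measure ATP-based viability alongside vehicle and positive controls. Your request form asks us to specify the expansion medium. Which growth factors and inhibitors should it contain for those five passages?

The line already has a medium it grows in, so I would need a good reason to change it for five passages. With kidney tumor organoids, my first worry would be normal epithelium outgrowing the cancer in such a rich mixture. But this is a single-cell-derived clone with a VHL frameshift and 3p loss, so there should be no normal population to select against by withdrawing factors.

I next wonder about the two kinase inhibitors. A83-01 blocks TGF-beta family receptors and SB202190 blocks p38, and either could influence the state of the cells. EGF and FGF10 could also supply survival signals that bypass cabozantinib targets such as MET and AXL. However, the drug and vehicle wells from each thaw will come from the same expanded culture, so that history cannot by itself create a gap between them. The potency you measure will apply to this line under your assay conditions. Removing factors during expansion would not make it more general, and would risk slowing growth or selecting cells unlike those you banked.

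Adding HGF to engage MET is tempting, but five passages with a new ligand could likewise alter the line before you test it. Y-27632 affects survival, yet all three vials receive it only during recovery, well before dosing, so I expect negligible carryover. The thaws could drift apart a little, but they share a bank, a medium and a passage count, and that remaining variation is what your independent replicates are there to capture. Our routine checks address mix-ups and mycoplasma.

I am confident that the existing maintenance medium is the right choice. On the form, please specify Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 500 ng/mL R-spondin1, 100 ng/mL noggin, 100 ng/mL FGF10, 500 nM A83-01 and 10 µM SB202190 for all five passages, with 10 µM Y-27632 during recovery as you proposed.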